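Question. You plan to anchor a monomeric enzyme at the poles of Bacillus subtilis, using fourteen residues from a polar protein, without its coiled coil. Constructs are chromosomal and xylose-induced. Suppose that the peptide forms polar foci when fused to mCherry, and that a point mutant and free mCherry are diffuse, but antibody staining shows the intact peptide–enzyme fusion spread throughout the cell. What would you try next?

Model answer. The peptide's credentials rest on one labelled version. An attachment brings surfaces of its own, so it can weaken or strengthen its carrier's interactions. In the parasite Toxoplasma, a fluorescent degradation tag on a kinase can impair movement before degradation is even triggered, probably through bulk.

Here the label may instead flatter the peptide. In E. coli, nominally monomeric mCherry can apparently replace a deleted dimerization domain. The enzyme would offer no such help. Both controls would still be diffuse, since foci would need the sequence as well as pairing. In Bacillus this is only a suspicion.

Before changing the enzyme, I would fuse the peptide to superfolder GFP made monomeric by lysine at position 206, and to two dimerizing versions, with alanine at 206 or tyrosine at 149. I would match linkers and protein levels, and include each free tag. If only the dimerizing fusions localize, the peptide is sufficient when dimerized. I would then add a leucine zipper to the monomeric fusion and, if that restores foci, to the enzyme construct.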